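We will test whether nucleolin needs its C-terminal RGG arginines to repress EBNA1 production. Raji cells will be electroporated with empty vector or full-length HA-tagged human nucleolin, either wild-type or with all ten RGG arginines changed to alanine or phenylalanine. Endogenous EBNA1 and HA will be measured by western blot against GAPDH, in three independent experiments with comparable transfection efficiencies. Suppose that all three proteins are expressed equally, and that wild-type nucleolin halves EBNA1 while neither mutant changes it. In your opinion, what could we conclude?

Nucleolin represses EBNA1 production by binding G-quadruplexes in its mRNA, and arginine-rich RGG regions are well suited to such contacts. Alanine removes the arginine side chain's charge and bulk, while phenylalanine supplies a bulky group that can stack but has no charge.

Could losing ten positive charges simply keep the protein out of the nucleus? That would require the RGG region to be its main import signal. Nucleolin instead enters through a separate bipartite localisation signal, upstream of its RNA-recognition motifs, which both full-length mutants retain. Their nucleolar accumulation may shift, but nuclear exclusion is unlikely. Equal expression and comparable transfection also rule out a shortage of mutant protein.

We could therefore conclude that the RGG arginines, taken together, are needed for added nucleolin to repress EBNA1 production in Raji cells. The four intact RNA-recognition motifs are insufficient, and an aromatic side chain cannot substitute for arginine. This fits a role in binding the mRNA, although the experiment measures repression and does not identify which arginines contribute.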